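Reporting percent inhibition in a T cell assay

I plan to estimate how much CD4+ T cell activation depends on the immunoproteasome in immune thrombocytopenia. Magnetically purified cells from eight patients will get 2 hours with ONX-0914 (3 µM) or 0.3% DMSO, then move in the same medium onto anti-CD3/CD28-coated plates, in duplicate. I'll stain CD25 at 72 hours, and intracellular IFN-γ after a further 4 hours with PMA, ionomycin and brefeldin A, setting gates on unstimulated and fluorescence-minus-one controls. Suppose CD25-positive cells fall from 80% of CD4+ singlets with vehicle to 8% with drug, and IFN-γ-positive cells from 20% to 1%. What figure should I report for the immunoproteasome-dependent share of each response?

The arithmetic gives 90% inhibition for CD25 and 95% for IFN-γ. Calling those immunoproteasome-dependent shares assumes that the drug was selective and the cells were alive.

Neither is likely here. ONX-0914 is irreversible and is selective at roughly tens to a few hundred nanomolar. At 3 µM, left in for three days, it will also substantially inhibit constitutive proteasomes, and T cells survive such a blockade poorly. You describe no viability dye, so dead cells can remain among your CD4+ singlets and score negative for both markers. Widespread death could produce this entire result, and neither vehicle nor gating controls would correct for it.

Repeat with a titration of roughly 10–300 nM, or a short pulse followed by washout. Include a fixable viability dye and absolute live-cell counts, and confirm that constitutive β5 activity is spared. Then report inhibition among live cells, paired by patient, at a dose that preserves survival.

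From the present design, report no immunoproteasome-dependent share, because the falls probably reflect general proteasome inhibition and toxicity.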